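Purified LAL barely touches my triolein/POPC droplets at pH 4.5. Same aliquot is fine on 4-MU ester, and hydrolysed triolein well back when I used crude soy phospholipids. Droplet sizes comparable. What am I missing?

You're most likely missing negatively charged phospholipid. Crude soy preparations contain phosphatidylinositol (PI) and phosphatidic acid, which help LAL bind the droplet at acidic pH, much as BMP is thought to in lysosomes. POPC gives a neutral surface, whatever the droplet size. The 4-MU ester is far more accessible, so it shows that the active site works but says little about droplet binding.

I'd work through it in this order:

1. Restore the charge. Replace 10, 25 and 50 mol% of the POPC with PI or POPG, mixing before drying and keeping triolein and total phospholipid constant. Run pure POPC and crude soy alongside. If you only try one mixture, use 300 µM triolein with 45 µM PC/PI (3:1 molar) and optionally 17 µM BMP, added to an equal volume of enzyme. POPG is inexpensive and well defined, while BMP is better for modelling the lysosome.

2. Loosen the surface if charge only partly helps. Soy lipids are more unsaturated and include phosphatidylethanolamine and some lysolipid, which can make triolein more accessible. Try about 20 mol% DOPE in the anionic mixture, or lower the ratio of phospholipid to triolein, since excess forms vesicles that can compete for enzyme.

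3. Check for product buildup or enzyme loss if the reaction starts and then stalls. Oleic acid largely stays in the droplet at pH 4.5, and dilute purified LAL is easily lost on surfaces. Fatty-acid-free BSA can help, but titrate from about 0.1 to 5 mg/mL because it also coats droplets.

Take points at 10, 20 and 40 minutes, stay below 10% hydrolysis, and give each emulsion its own enzyme-free blank. Keep salt modest and constant, as high ionic strength weakens electrostatic binding. Recovery with POPG is particularly telling, because it changes the headgroup while keeping the same acyl chains.

If crude soy now fails too, check the triolein stock and fatty acid extraction recovery, then try fresh enzyme. If you simply need a triolein activity measurement, a Triton X-100 and taurocholate dispersion is a good fallback, but Triton can lower activity, so titrate it and then keep it constant.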